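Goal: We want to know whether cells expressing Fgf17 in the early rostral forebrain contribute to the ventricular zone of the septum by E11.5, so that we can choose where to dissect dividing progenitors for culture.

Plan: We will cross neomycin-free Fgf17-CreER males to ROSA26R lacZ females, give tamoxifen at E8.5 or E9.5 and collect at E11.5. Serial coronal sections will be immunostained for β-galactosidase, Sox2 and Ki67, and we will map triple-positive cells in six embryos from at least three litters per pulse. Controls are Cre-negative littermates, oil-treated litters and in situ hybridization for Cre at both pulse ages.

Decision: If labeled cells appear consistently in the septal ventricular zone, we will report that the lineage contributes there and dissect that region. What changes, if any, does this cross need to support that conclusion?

Our claim is only that some descendants of early Fgf17-expressing cells lie in the septal ventricular zone at E11.5. Mosaic recombination will make us miss cells, but that does not weaken the ones we find.

If CreER replaces the Fgf17 coding sequence, our labeled embryos also lack one copy of a signal that patterns this region. That would matter more in an intercross, but using reporter females guarantees a wild-type copy, and Fgf8 supplies overlapping activity. We would not expect heterozygosity to create a septal contribution that is normally absent. A retained neomycin cassette could have disturbed expression through its own promoter, but ours has been removed, and the Cre in situs will show where the driver is expressed at each pulse.

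Tamoxifen also acts on estrogen receptors and can compromise pregnancy or slow development. This could cost us embryos or alter the proportion of cycling cells, but we are not measuring proliferation rates, and it is unlikely to move a lineage reproducibly into the wrong territory. It also lingers for a day or more, so each pulse marks a window of expression. Our choice of dissection site does not depend on finer timing, or on whether the cells arrived in the septum or arose there.

The oil-treated litters will reveal recombination without tamoxifen, and the Cre-negative littermates will reveal antibody background. Because β-galactosidase is made from ROSA26 after recombination, it will persist in descendants that have switched Fgf17 off, as we need. Its cytoplasmic signal can be hard to assign to one nucleus in crowded neuroepithelium, but nearly all ventricular zone cells at this age are Sox2-positive and cycling, so an occasional misassignment would not change our reading. Serial sections from six embryos across three litters per pulse should also keep an oblique cut or an unusual litter from misleading us.

We can be quite confident that this design supports the conclusion we intend, and the cross needs no changes. We should go ahead and, if labeling is consistent, report the contribution and dissect that region.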